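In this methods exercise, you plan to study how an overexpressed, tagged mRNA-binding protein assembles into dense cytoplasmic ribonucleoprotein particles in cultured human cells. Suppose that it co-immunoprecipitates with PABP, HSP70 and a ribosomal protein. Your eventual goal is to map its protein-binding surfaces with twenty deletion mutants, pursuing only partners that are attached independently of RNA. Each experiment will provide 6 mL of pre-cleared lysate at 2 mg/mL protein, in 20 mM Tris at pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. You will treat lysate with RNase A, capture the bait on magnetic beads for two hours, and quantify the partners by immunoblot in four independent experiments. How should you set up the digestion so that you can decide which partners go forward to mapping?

We would ordinarily split the lysate, add RNase A to half, and pursue whatever survives. That only works if the RNA capable of bridging our proteins is actually destroyed.

Our buffer is no obstacle to activity, since RNase A needs no metal and tolerates Triton. Its specificity matters more. It cuts after pyrimidines and leaves poly(A) largely intact at this salt concentration, so PABP could stay tethered to bait bound on or beside the tail. RNase I cuts after all four bases and also needs no metal, which addresses that gap.

Could we confirm digestion by running total lysate RNA on a gel? That mostly reports on the bulk pool, whereas our bait sits in dense particles that may shield their RNA. The gel could look fully digested while bridges survive in the very fraction we capture. A known RNA-dependent pair outside those particles could mislead us likewise, and folded rRNA is also well protected. We therefore need to look at the RNA left on the beads.

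So let's split each lysate into three 2 mL portions: untreated, RNase A at about 100 µg/mL, and the same plus RNase I at a starting dose of 250 U/mL. We'll hold all three at room temperature for 30 minutes, capture for two hours, wash, repeat each treatment on the beads, and wash again. Partner signals get normalized to recovered bait, since digestion may change its solubility.

Our one essential check is to extract RNA from part of each bead sample and assess it by sensitive end-labeling and a denaturing gel, alongside beads from untagged cells. We advance partners that remain above that background in all four experiments when bead RNA has fallen to background or short footprints. If longer RNA persists, those partners remain unresolved.

We can expect, with moderate confidence, that PABP will drop and HSP70 will stay, while the ribosomal protein is the likeliest to remain ambiguous.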